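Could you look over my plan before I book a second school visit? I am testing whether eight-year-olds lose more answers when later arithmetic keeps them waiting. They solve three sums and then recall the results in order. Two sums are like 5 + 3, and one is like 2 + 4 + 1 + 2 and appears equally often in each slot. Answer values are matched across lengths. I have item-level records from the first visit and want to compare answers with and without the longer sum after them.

Change the lists before you go back. Children tend to remember a multi-step sum's own answer less well, although solving it adds nothing to that answer's wait. All your delayed answers come from short sums, while the comparison group includes the harder long-sum answers. This can cancel real forgetting, even with matched values and balanced slots.

For the existing records, score against each child's spoken answers. Your matched contrast is the second answer in short-short-long versus long-short-short lists. Drop the first-position contrast, which has no match on own length. Even the matched contrast changes the preceding sum, so treat it as provisional.

Next time, use all eight short and long sequences, counterbalanced over any remaining visits. Then fit:

logit(probability correct) = child intercept + categorical position + session + b × own sum long + d × later long sums.

Report b as the own-sum cost and d as forgetting from time and interference together. If removing b pushes d toward or above zero, masking is likely. Examine positions and visits separately before combining them.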